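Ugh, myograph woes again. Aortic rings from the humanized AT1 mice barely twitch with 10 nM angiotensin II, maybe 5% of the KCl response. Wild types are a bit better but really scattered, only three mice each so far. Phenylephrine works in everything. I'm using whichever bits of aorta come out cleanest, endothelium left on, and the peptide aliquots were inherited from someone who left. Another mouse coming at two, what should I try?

Try abdominal aorta at two. Mouse thoracic aorta barely responds to angiotensin II, so mixed segments could explain both the weakness and the scatter.

- Keep rings in anatomical order and match positions between mice.
- Make or borrow fresh peptide, and test the inherited stock on a neighboring ring.
- Give a single 100 nM dose per ring, since the response desensitizes quickly, and measure the peak against KCl.
- Pretreat some rings with 100 µM L-NAME for 30 minutes, as endothelial nitric oxide blunts contraction.

If everything stays weak, add slight phenylephrine pretone or try femoral or mesenteric artery. If only the humanized rings fail, freeze tissue for receptor expression and check which gene was replaced, because AT1b drives much of the aortic contraction. If the genotypes match at 100 nM, also compare them near the lowest concentration that reliably contracts wild types, since a high dose can hide reduced sensitivity.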